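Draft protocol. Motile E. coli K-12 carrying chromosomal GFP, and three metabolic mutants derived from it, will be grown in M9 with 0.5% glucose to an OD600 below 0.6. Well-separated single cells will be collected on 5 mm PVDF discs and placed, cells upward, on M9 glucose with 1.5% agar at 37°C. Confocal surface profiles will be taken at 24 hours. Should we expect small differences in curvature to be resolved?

Comments. The only thing in this draft that might keep cells in place is the stiffness of a gel that they never touch. Whenever a sheet separates a specimen from its support, conditions on the sheet govern movement, and self-propelled cells can wander differently in every replicate.

On these discs, K-12 remains able to move with its flagella, probably in a thin layer of liquid. Expect visibly asymmetric colonies that differ from one another by 24 hours. Radial averaging will blend their long and short sides, and a mutant that differs only in curvature could be reported as normal.

Agar at 1.5% does not immobilize E. coli on an overlying membrane, so motility should be removed genetically. Drying the discs is an untested substitute. Please amend the draft as follows.

1. Delete fliC in the fluorescent parent, and make this strain the control.
2. Construct all three metabolic mutants in that background.
3. Keep flu, fimA and the matrix genes. Reproducibility doesn't require their removal, which could itself change shape.
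4. Image wild-type and ΔfliC colonies in a 24-hour pilot, confirming that the latter have circular outlines and matching height profiles across directions.
5. Only then average radially, overlay independent replicates, and compare local slopes as well as height and diameter.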